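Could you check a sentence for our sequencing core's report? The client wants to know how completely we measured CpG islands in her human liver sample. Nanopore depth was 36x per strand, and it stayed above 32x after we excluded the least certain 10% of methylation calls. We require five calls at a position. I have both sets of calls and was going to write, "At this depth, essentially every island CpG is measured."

Count before you send that. Uncertain calls pile up at particular positions, so around a tenth of island CpGs can miss your minimum despite excellent mean depth. The size is not well established across callers, so use your own files.

Find island positions with at least five calls before filtering and fewer than five afterward, then divide by all island positions. Report that fraction, listing positions that never had five calls separately. Repeat for promoters and GC-content bins. Tell her that the losses seem to favor unmethylated sites, so the remaining ones may overstate methylation.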